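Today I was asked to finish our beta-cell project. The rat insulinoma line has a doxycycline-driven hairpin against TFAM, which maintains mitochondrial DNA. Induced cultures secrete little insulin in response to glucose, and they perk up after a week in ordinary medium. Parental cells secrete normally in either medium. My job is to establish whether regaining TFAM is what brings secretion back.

Doxycycline impairs mitochondrial translation, so these recovery data combine releasing the hairpin with lifting a stress that may hurt only TFAM-depleted cells. Parental controls cannot untangle that. I will hold doxycycline steady and give impaired cultures either hairpin-resistant TFAM, tuned to roughly normal levels, or empty vector, keeping washout for comparison. Restored secretion under the drug would support TFAM as the cause. Since evidence for selective harm is sparse and differs among labs, I will also test doxycycline on cells depleted with siRNA.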